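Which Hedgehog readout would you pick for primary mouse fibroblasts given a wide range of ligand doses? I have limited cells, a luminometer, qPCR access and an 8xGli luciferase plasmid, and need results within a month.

I'd pick qPCR for endogenous Gli1, with Ptch1 as a second target. Gli1 has a low baseline and a large induction range, and it needs no transfection, which is inefficient and variable in primary fibroblasts.

Seed early-passage cells at about 30,000 per well in 48-well plates and grow them to confluence. Switch to 0.5% serum for 24 hours to promote the cilia they need to respond, then treat for 24 to 30 hours in low serum. Use eight threefold ligand dilutions, vehicle and 100 to 200 nM SAG as a positive control. Run duplicate wells in three independent experiments, normalise to Tbp and Hprt, and fit a four-parameter curve against log dose.

Spend the first week testing just vehicle, SAG and your top dose. If only SAG works, suspect the ligand, since unlipidated ShhN is much less potent than modified forms. If neither works, check confluence and stain for cilia with Arl13b. Keep to one ligand lot in single-use aliquots, and move to 96-well plates with direct lysis if cells run short.

The 8xGli plasmid becomes the better choice if you need to compare many ligand preparations and can use NIH/3T3 cells with a Renilla control. That would also let you find the useful dose range without spending primary cells.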